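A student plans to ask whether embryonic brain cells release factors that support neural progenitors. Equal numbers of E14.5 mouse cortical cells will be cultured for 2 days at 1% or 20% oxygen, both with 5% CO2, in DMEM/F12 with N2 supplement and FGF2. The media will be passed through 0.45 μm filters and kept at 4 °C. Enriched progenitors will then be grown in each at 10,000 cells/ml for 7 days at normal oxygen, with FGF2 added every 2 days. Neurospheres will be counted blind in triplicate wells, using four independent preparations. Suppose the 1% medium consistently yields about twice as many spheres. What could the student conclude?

The student could conclude that cortical cells kept at 1% oxygen condition their medium so that it supports about twice as much neurosphere formation, consistent with greater release of soluble factors that help progenitors survive or proliferate.

Filtration removes the donor cells, and all the responding progenitors grow at normal oxygen, so the effect is carried by the medium. Blind counts across four independent preparations make chance or scoring bias unlikely.

Could low oxygen have changed the medium directly? It would have to leave a lasting chemical difference large enough to double sphere numbers, which is improbable. Dissolved oxygen re-equilibrates within hours, both media had the same CO2 and buffer, and FGF2, the critical unstable ingredient, is replenished in both. Any ingredient spared two days of oxidation then faces seven days at normal oxygen anyway. The difference is therefore reasonably attributed to the cells.

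The experiment does not identify what they changed, and heat treatment or size fractionation of the medium would be a sensible start on finding the active component.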